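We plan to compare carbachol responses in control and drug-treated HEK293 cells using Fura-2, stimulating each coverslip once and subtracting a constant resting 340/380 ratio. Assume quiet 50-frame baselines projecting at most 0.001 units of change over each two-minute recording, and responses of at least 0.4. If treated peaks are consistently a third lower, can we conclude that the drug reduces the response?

Desensitisation from repeated dosing is the obvious concern, but each coverslip sees carbachol only once.

You are also relying on a denominator, and one that weakens independently inflates the result. Viral entry scores go wrong this way in cells that resist the control particle, probably by blocking its entry route.

For Fura-2, that requires the two signals to fade differently enough to shift the ratio appreciably. One would then extrapolate an exponential from the pre-stimulus frames alone to remove the drift. Your projected shift, however, is at most a four-hundredth of your smallest response, and cannot explain losing a third. Subtract the constant baseline as planned, and conclude that the drug reduces the peak.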